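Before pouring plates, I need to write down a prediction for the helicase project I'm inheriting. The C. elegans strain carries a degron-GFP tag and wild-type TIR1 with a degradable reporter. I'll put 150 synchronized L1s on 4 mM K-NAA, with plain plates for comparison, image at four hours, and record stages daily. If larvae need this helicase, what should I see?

Reporter-bearing TIR1 constructs can be slow, but four hours comfortably covers the two that they may need.

The shakier step is forecasting a phenotype from visible depletion, as though it made no difference what brought the depletion about. Different means to the same visible end can leave animals with different fates. Using just one, I'd never see the disagreement.

On K-NAA I expect the GFP to go. After that, a needed protein could give early arrest, later arrest, or even adults, while the same strain might behave otherwise on IAA. There's no established explanation, and too little evidence to say how often it happens. If I wrote "no arrest means no requirement", I'd be setting myself up for a false negative.

My prediction will instead be that a required helicase should show a defect on at least one auxin, provided that depletion goes far enough. Fluorescence can't tell me which. I'll therefore run 4 mM IAA and its matched ethanol control beside the K-NAA and plain plates, with the TIR1-only parent on each. I'll keep scoring through day four and inspect the gonads of any adults. Only normal development with confirmed GFP loss on both auxins will go down as "no requirement detected".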